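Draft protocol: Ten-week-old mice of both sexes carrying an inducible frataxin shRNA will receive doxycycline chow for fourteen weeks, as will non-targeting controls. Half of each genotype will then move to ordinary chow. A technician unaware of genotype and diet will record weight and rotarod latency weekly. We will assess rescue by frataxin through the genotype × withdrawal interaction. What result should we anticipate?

Comments: Scoring bias needn't trouble us, since the technician is blinded. Notice instead that one manipulation makes two changes, lifting a deficiency and stopping a drug. If the deficiency makes the drug harmful, only deficient animals benefit from stopping it, which looks exactly like specific rescue.

Doxycycline hinders mitochondrial protein synthesis, and frataxin-depleted mice may feel this when your controls don't. You could well get a significant interaction with little frataxin returning, and overstate what the protein does. This explanation is unproven and reports conflict, so test it in your colony by making restoration under continued doxycycline the primary comparison.

1. Recode frataxin cDNA to escape the shRNA, and package it in an AAV that reaches the affected cells.
2. Pilot doses for near-normal expression. Intravenous AAV8 at around 3 × 10^14 vector genomes/kg can normalize brain levels while raising cardiac levels over twentyfold, and may be lethal.
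3. Once deficits appear, randomize knockdown mice, balanced for performance, to this vector or empty vector, both on unchanged doxycycline, or to withdrawal.
4. Keep the medicated controls, and add uninduced transgenics and healthy mice given vector.
5. Follow them for twelve weeks, sampling protein in nervous tissue, heart and muscle at baseline, early in recovery and at the end.
6. Read improvement with vector as support for rescue. If only withdrawal helps, suspect the drug, after checking delivery, overexpression and neuron loss.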